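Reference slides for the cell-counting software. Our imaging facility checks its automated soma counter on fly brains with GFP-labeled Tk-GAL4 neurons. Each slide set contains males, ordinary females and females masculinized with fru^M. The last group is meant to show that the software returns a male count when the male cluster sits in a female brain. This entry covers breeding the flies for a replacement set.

1. Cross fru^M males to a reporter stock carrying fru^4-40, and select fru^M/fru^4-40 daughters, because they develop the entire male cluster.
2. Never substitute fru^M/+ sisters. They also have one FruM-producing copy, but their cluster is incomplete, so accurate software would seem to undercount.
3. Leave fru^FLP out of the labeling scheme, since it is a hypomorph and changes the genotype you are relying on.
4. Write both fru alleles on every slide and verify the FruM-positive GFP cells by eye, so that each reference has a known count.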